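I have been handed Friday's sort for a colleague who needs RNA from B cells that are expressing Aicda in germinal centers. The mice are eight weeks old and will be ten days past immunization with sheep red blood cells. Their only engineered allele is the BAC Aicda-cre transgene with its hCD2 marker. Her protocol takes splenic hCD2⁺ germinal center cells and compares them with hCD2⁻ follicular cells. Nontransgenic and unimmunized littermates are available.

I know this driver can mislead people who use it to find memory. When it is crossed to a sensitive Rosa26 reporter, slight expression in developing B cells leaves a lifelong mark, and the naive descendants can make up most of the resting labeled population. That calls for measuring transitional-cell labeling and adding independent memory markers.

These mice have no Cre reporter, though. Nothing records what a cell expressed in the marrow. Surface hCD2 follows current or very recent expression, which is what my colleague wants, so her protocol stands.

I will begin by making cold spleen suspensions, lysing red cells and blocking Fc receptors. Then I will stain for viability, CD3, CD19, B220, CD138, CD38, GL7, Fas, IgD, CD23 and hCD2.

At the sorter, I will set compensation with single stains and place the hCD2 boundary using a nontransgenic littermate. An unimmunized spleen will show me how far the germinal center population has expanded.

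Next I will gate live singlets and take CD3⁻CD19⁺B220⁺CD138⁻ cells. From these I will collect GL7⁺Fas⁺ cells that are low for CD38 and positive for hCD2. The comparison tube gets CD38⁺GL7⁻IgD⁺CD23⁺hCD2⁻ cells from the same spleen. Each mouse will remain a separate replicate.

I will rerun a small aliquot of each population to check purity, then put the remainder promptly into lysis buffer and freeze it. Experience with this driver varies among labs, so I will confirm by routine qPCR that Aicda RNA is enriched in our hCD2⁺ sample.

I have no developmental background to estimate and no reason to restrict the sort to switched cells, which would throw away legitimate IgM⁺ germinal center cells. If she later breeds in a permanent reporter to follow memory, I will measure T2 labeling in that cross. For Friday, I will book the sorter and follow her protocol.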